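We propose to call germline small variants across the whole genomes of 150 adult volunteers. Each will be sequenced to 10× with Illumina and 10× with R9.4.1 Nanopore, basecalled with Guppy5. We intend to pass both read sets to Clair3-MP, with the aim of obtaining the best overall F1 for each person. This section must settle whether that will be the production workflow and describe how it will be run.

Joint calling will be the production workflow. Clair3-MP loses to Illumina-only Clair3 when shallow R9.4.1 reads are paired with short reads that are already adequate, at around 20× to 30×. Our Illumina depth will be only 10×. At that depth, the joint pipeline beats Illumina-only Clair3 overall even with just 10× Nanopore, and we can also expect a gain over Illumina-only DeepVariant. Leaving out the long reads would sacrifice accuracy.

The work will proceed in these steps.

1. We will align both read sets to the same human reference, confirm that each pair comes from the same volunteer, and record the coverage achieved.
2. We will select the Clair3-MP model appropriate to Illumina and R9.4.1 Guppy5 data, and fix the software versions for the whole cohort.
3. As performance differs between labs, our routine validation will use one chromosome of a truth sample that was left out of training. It will share our chemistry and be reduced to 10× on each platform.
4. We will call that chromosome jointly and with our best caller for each platform alone. SNPs and indels will be scored separately, across the chromosome and in our regions of interest.
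5. We will record the error ratio, (1 − joint F1)/(1 − best single-platform F1), which we expect to be below one overall. A value close to one will prompt a second subsample.
6. We will run the cohort, apply the same quality filters to everyone, and report each volunteer's depths alongside the calls.

Both read sets will therefore go into Clair3-MP as proposed, and its output will be the study's primary callset.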